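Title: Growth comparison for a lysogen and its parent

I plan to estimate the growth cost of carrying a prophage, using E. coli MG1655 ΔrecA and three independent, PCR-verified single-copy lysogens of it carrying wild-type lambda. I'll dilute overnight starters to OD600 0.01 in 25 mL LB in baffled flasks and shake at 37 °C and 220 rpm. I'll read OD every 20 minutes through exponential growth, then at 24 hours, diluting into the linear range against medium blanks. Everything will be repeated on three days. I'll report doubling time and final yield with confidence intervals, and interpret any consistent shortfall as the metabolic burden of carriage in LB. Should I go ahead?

A lysogen can grow more slowly than its parent because some cells are induced and lyse, a loss that could be mistaken for metabolic burden. For wild-type lambda, however, spontaneous induction depends overwhelmingly on activated RecA promoting cleavage of the CI repressor. These strains lack recA, so the remaining induction should be far too rare to affect optical density. The wild-type repressor is also stable at 37 °C, making thermal induction an unlikely explanation.

The deletion itself slows growth and produces many nonviable cells that still scatter light. Doubling times will therefore describe the bulk culture. This would bias the comparison if DNA damage killed lysogens preferentially, but the obvious route to that difference is the same RecA-dependent induction that has been removed.

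Strain construction could introduce other differences. Tandem prophages are addressed by the single-copy verification, and an incidental mutation is unlikely to produce the same shortfall in three independent lysogens. The prophage does express a few genes, including cI, rexA and rexB, but their physiological effects reasonably count as part of carriage. There is little reason to expect a change in cell shape large enough to distort the optical comparison, particularly without SOS-driven filamentation. Dilution into the linear range handles the main measurement error at 24 hours.

Lambda adds roughly one percent to the genome and is mostly silent, so its cost may be smaller than flask growth curves can resolve. The planned confidence intervals would then provide a useful upper bound.

The experiment should go ahead as planned. The risk of mistaking phage-induced lysis for burden is very low in this background, and a consistent shortfall can be read with reasonable confidence as the cost of carriage in this host in LB.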